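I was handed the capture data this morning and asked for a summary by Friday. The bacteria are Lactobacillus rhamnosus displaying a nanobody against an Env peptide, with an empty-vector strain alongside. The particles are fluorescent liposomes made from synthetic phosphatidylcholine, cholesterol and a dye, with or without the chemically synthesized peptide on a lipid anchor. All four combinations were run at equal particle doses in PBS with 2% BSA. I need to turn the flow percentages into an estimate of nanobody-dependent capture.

My first question is whether the blank particles give a fair background. They may not when they bud from mammalian cells. Env-deleted particles of that kind carry producer-cell glycoproteins, which probably bind lectins on lactobacilli, and they can stick more than the Env-bearing version. For those, I would put 50 mM methyl-α-D-mannopyranoside in the binding buffer.

These liposomes, though, were assembled from defined lipids and a synthetic peptide. There was no producer cell, and they have no glycans for a lectin to hold. A competing sugar would have nothing to displace, so the BSA buffer is suitable and I can use the existing data.

I will apply one fluorescence gate, set on bacteria without particles, to every tube. Then I will subtract the empty-vector percentage from the display percentage for peptide-bearing liposomes. The plain liposomes serve as the ordinary negative control, showing whether the display strain picks up membranes without the peptide. Friday's summary will contain all four readings and that difference.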